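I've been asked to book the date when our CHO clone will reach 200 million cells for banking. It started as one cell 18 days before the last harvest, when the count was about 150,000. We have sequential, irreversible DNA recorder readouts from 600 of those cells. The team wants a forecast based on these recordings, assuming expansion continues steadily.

I should infer topology and times jointly, using SciPhy with an 18-day origin and an estimated sampling fraction, since fixing that fraction can bias growth. The wait after harvest is ln(200,000,000/150,000)/r, where r is birth minus death. Re-dating a frozen UPGMA topology with an editing model could double r and halve my forecast. My cheap fallback is stretching UPGMA proportionally to 18 days, then fitting a birth-death-sampling model. These options are only lightly tested, so before booking I'll see whether exp(18r) comes close to 150,000.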